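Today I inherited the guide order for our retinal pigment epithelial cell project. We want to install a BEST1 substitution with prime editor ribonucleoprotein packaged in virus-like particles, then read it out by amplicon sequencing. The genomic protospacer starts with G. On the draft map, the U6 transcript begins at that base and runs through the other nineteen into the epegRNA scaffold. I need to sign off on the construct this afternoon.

Does the spacer need changing? With particle delivery, I worry when a protospacer lacks a starting G and someone tacks one on, because the resulting 21-mer can make a brief, guide-limited dose less effective. Here the G belongs to the target itself, and the map shows nothing transcribed ahead of it. I already have a fully matched 20-mer with the start U6 prefers. There is nothing to trim or substitute, and no reason to build alternative starts. I'll approve it as drawn and run our normal dose series.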